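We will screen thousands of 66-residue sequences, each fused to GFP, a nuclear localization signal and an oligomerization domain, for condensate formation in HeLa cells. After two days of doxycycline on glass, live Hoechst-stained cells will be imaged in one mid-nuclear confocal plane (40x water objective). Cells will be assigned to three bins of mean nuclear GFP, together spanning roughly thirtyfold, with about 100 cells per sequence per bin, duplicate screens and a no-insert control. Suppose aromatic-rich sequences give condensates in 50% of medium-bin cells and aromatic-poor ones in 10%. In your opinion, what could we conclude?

A confocal section roughly 1 to 2 µm thick samples perhaps a quarter of a HeLa nucleus's depth, so it could misjudge concentration. However, soluble fusion protein mixes across the nucleus in seconds to minutes, against two days of expression, making the middle plane representative. Bright condensates falling inside or outside it might shift the mean by tens of percent, whereas each bin spans about threefold. This would mainly swap cells near bin boundaries. Producing a fivefold difference in frequency would require a large, systematic concentration offset between classes, which is unlikely.

The section will also miss some condensates. A lone small punctum might be seen a third of the time, but a nucleus with ten will almost always score. This lowers absolute frequencies, but is unlikely to turn equal frequencies into 50% and 10%.

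The supported conclusion is that aromatic-rich sequences form detectable nuclear condensates more readily than aromatic-poor ones at comparable expression in this oligomerizing scaffold, with the no-insert control setting the baseline. The low and high bins should show whether this reflects a lower concentration threshold. Attributing the effect to the aromatic residues themselves would take substitutions within the same sequences.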